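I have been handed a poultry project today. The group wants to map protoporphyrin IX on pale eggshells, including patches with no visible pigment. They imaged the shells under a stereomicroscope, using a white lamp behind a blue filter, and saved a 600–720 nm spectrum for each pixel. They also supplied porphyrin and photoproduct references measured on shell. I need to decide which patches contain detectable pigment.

My first instinct is to subtract a falling autofluorescence tail. But pale shell will reflect any red lamp light that passes the filter, so the background could rise, and forcing it down could hide faint pigment. I will fit the nonnegative references together with b₀ + b₁(λ − 660)/60, leaving offset and slope free in sign. A pixel counts when its porphyrin amplitude exceeds its own 99.99% confidence half-width. I am borrowing this from tissue imaging, so I will check residuals and recovery of added signals on pigment-free shell spectra.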